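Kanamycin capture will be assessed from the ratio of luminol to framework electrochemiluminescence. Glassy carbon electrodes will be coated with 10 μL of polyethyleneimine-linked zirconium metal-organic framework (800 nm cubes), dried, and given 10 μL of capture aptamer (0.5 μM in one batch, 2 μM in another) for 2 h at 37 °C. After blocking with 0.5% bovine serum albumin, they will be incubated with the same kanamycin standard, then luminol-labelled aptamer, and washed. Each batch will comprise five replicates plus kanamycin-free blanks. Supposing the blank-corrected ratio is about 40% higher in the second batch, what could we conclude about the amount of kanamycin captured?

Let's write the ratio as luminol over framework and ask what moves each part. More captured kanamycin should retain more label and raise the top. But the framework is only a fair reference if it responds alike in both batches, and we have changed what sits directly on it.

We are applying 5 versus 20 pmol of DNA. On a typical 3 mm electrode, that is roughly 70 versus 280 pmol per square centimetre, enough to cover a substantial part of even a rough film. The DNA binds polyethyleneimine, whose amines serve as co-reactant, and it can hinder charge transfer and transport. The higher loading could therefore dim the framework without catching any more kanamycin.

How much dimming would we need? Since 1/1.4 is about 0.71, a 29% fall explains the whole result with luminol unchanged. That is quite plausible for fourfold more DNA. Luminol might dim too, but we can't assume an equal loss for a label sitting outside the film. Subtracting the blank ratio removes background, but leaves the remaining signal divided by a smaller number.

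So we cannot conclude that 40% more kanamycin was captured, or even that capture increased. We should first compare the raw framework intensities in the two sets of blanks, then the blank-subtracted luminol intensities. A framework signal about 30% lower with unchanged luminol would point to a reference artefact. An unchanged blank framework signal with higher luminol would support greater capture. To quantify it, we would measure bound or depleted kanamycin independently, for example by LC-MS.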